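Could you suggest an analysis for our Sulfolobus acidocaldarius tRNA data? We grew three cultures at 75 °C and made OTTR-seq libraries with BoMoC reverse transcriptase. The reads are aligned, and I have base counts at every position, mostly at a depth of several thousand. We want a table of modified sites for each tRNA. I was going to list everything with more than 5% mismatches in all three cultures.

Change the cutoff first: require more than 10% at G and C, and keep 5% for A and U. Apparently unmodified G and C positions often exceed 5% in these libraries, and those bases make up most of your tRNAs. The errors are systematic, so they will recur in all three cultures.

1. Set precursor reads aside. For each mature position, calculate k/n, where k is the non-reference count and n is coverage.
2. Group positions by reference base, and take each group's 75th percentile rate as its background, t.
3. Calculate p = BetaCDF(t; k + 1, n − k + 1) for each site, then apply Benjamini–Hochberg adjustment.
4. Assign high confidence when adjusted p < 0.05 and the rate is **above 10% for G/C or above 5% for A/U**. You need both conditions. Background varies between sites, so at your depth the noisier unmodified ones will pass even this base-specific test.
5. List the remaining significant sites as moderate-confidence. They include both noise and real modifications that are partial or weakly detected.
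6. Remove recurring shadow signals beside strong modifications or in short repeats, learning their patterns from tRNAs with known maps. Do not delete on adjacency alone, since m¹I57 and m¹A58 can both be real.

Then plot rates on a log scale for each base, separating known modifications from other positions. The cutoffs are empirical and have no independently measured error rate, so raise one if much of that base's background exceeds it. Scattered, unannotated G/C calls just over the line suggest noise. Confirm that you recover the strong signals expected in your organism, such as m²₂G26 and m¹G37.

In the table, label calls at positions 6 and 26 simply as modified G. Note that pseudouridine, dihydrouridine and ribose methylations will largely be missed.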